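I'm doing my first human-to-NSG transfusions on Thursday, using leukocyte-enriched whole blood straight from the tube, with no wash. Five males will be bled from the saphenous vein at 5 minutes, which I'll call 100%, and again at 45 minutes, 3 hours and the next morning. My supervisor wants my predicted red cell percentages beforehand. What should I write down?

Write “rising at 45 minutes, above 100% at 3 hours, and nearly gone by morning.” Leave out any early decline. Human cells get trapped so quickly that your 100% sample is already near the bottom, and their apparent release then pushes the numbers upward. The evidence is too slim to promise a peak height.

To check, sample a pilot mouse repeatedly from minute one. Also mix about 20 µl of washed fluorescent mouse red cells into each dose. Dividing each bleed's human-to-fluorescent ratio by the syringe's ratio gives the fraction really circulating.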